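Does a cell marker keep its meaning when it travels? Mouse immunologists use CD4 to tell helper T cells from B cells. In rat spleen, however, most B cells of the marginal zone carry it too, inflating T-cell counts. A marker is exclusive only among the populations someone has examined.

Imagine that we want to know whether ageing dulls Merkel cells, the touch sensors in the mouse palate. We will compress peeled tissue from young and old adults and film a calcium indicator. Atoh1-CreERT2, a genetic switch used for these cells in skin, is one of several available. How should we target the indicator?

Here too, a label could be carried beyond its testing ground and collect strangers. The switch corresponds to CD4, and other epithelial cells to the B cells. Their ageing could pass for Merkel cell ageing.

Limited evidence indicates that Atoh1-CreERT2 can indeed label mostly non-Merkel cells in the mouth. These also respond to compression, so a flash does not establish a Merkel response.

Start with VGLUT3-Cre driving the indicator GCaMP6f. At each age, stain for GFP, which reveals the indicator, and for the Merkel marker keratin 8. Divide double-positive cells by all GFP-positive cells, looking for a value near 100%. Then measure individual cell bodies, about 9–12 µm wide.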